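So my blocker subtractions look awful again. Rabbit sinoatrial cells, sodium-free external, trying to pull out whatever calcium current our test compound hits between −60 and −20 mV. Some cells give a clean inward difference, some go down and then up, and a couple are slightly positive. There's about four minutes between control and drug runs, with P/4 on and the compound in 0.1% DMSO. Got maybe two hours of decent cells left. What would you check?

My best bet is drift during those four minutes, especially L-type rundown, since sinoatrial L-type current starts activating around −50 mV. In a control minus drug subtraction, rundown looks like inward blocked current, run-up gives a positive difference, and a change in gating or access can give a biphasic one. On the next cell, run the same timing with 0.1% DMSO alone. If you get the same shapes, you can't attribute them to the compound.

While that runs, check P/4. Subpulses going negative to about −60 mV can recruit funny current, while depolarizing ones can recruit T-type, and either error gets amplified. Redo a bad subtraction from uncorrected sweeps if you saved them. If it cleans up, P/4 is your problem. Also overlay the control and drug capacitive transients and holding currents, and drop cells whose access changed by more than about 20% or whose leak jumped.

For the remaining cells, I'd turn P/4 off, put 0.1% DMSO in both lines and skip the full IV. Allow about five minutes after break-in, then every ten seconds give a step from −90 to −40 mV for mostly T-type, followed by 500 ms at −50 mV and a step to −20 mV for mostly L-type. Add 2 mM CsCl to both solutions if it isn't there already, to suppress funny current. Record a minute of baseline, apply drug until the effect levels off, then wash. Subtract averages of about five sweeps, and trust effects that break from the baseline trend and recover at least partly.

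If drift still swamps the effect, put 3 to 5 µM nifedipine in both lines and settle just the T-type question today, accepting that it may trim that current a little. Leave L-type for perforated patch on the next prep.

If stable cells still give a brief outward difference that disappears when you hold at −50 mV, the compound might be blocking cesium or potassium efflux through sodium channels, which some sinoatrial cells have. Check that another day with impermeant NMDG replacing those ions in the pipette.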